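When several things add up to one reading, naming it after one of them exaggerates that one. Arginine-rich calf thymus histone is an example. It is customarily dosed as histone H3, yet may consist largely of H4 and H2 variants that purify alongside it. Weighing the powder overstates H3, which may then be credited with its companions' effects.

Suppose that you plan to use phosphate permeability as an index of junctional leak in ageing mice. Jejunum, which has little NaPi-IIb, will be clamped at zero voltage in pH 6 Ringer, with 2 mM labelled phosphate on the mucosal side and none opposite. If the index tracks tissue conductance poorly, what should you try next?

This index also gives a mixture the name of one ingredient, so it will rise with any of the others. The arriving tracer corresponds to the weighed powder, junctional leak to H3, and transport through cells to the accompanying histones. Leak will be overestimated, and an age-related change in transport could pass for a change in the barrier.

Being scarce and saturated does not stop a carrier from supplying much of a small flux. In this tissue, absorption exceeds reverse flux at 2 mM, while the two are similar at 70 mM. The crossover is not established. Histones can be separated by purification, but these routes are best separated by direction.

1. Mount matched pieces from each mouse at zero voltage.
2. Put 2 mM phosphate and tracer on the mucosal side of one and the serosal side of the other, with phosphate-free receivers.
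3. Accept the absorptive flux as paracellular only if the two match.
4. If it is larger, recalculate the index as reverse flux divided by concentration, excluding tissues with damaged edges.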